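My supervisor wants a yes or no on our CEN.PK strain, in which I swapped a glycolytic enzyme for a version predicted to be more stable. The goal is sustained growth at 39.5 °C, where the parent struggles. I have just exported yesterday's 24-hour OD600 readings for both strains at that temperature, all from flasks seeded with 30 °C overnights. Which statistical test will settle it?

No test on yesterday's readings can justify a no. Freshly shifted strains can look alike for a couple of days even when one grows better in the long run, perhaps because both inherit components built at 30 °C.

Propagate five separate lineages per strain at 39.5 °C for about seven daily passages. Every 24 hours, return each to OD600 0.1 in fresh medium, carrying over 0.1 × final volume / measured OD600. Once both strains' plotted endpoints are steady, run a two-sided Welch's t-test, using each lineage's mean across the final three passages.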